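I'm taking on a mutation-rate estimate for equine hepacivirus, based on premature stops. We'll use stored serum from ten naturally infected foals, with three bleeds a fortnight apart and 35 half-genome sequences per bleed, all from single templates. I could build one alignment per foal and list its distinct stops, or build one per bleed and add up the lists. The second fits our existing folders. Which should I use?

The two differ only when the same thing turns up in the same population on different dates. Adding the lists assumes that it vanished and arose afresh. If it simply lasted, I would be recording its longevity as extra births, and more visits would bring more false ones.

Could a genome with a stop leave descendants a fortnight later? In hepatitis C such genomes can persist, probably because intact companions in the cell provide what they can't make. That gives me grounds to suspect it in the horse virus, though no proof. If so, per-bleed lists would look properly cleaned of duplicates while still pushing the rate up. I can check whether stops that span bleeds also share linked changes.

Coincidence is a poor alternative explanation. With about 100 genomes, 500 possible stop substitutions and a hepatitis C-like error rate, I'd expect around 0.00025 matching pairs per foal.

One alignment per foal it is. I'll inspect it for editing signatures first, since hotspots really can be hit repeatedly, and analyse any such sites apart, merging only repeats with evidence of kinship. Every other stop, defined by position and substitution, counts once across all three bleeds, unless it clearly belongs to separate founder lineages. All 105 genomes stay in that foal's denominator.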